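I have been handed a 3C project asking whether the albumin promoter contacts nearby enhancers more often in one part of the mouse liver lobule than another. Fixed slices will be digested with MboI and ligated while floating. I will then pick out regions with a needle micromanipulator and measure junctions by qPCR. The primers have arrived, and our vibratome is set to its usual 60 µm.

My readout is qPCR, but every junction still needs MboI to cut inside tissue, and at 60 µm I should expect poor cutting. I will section at 8–10 µm. My instinct is to worry about tearing, yet 4 h in 1% paraformaldehyde at 17°C makes thin liver sturdy enough for an hour in 1.2% SDS at 65°C. Micrococcal nuclease would pass thick slices too, so it cannot guide me. Since the cutoff is only lightly tested, I will check several thicknesses with MboI, looking for a smear that ligation restores to a high band.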